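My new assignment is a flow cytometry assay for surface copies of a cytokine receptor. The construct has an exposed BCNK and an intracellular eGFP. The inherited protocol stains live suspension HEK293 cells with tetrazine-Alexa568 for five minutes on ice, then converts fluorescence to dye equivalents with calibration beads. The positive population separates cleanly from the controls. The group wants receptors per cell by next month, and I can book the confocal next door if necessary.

Beads get me to dyes per cell, but I still need dyes per receptor. I could calculate that from 1 − exp(−k[dye]t), except that cell surfaces do not follow the solution curve. They react quickly for a minute or two and afterward only creep upward. Something like four fifths of my receptors could remain unlabeled, whichever instrument reads them.

Could I force the reaction? Waiting adds label slowly, warming helps little, and doubling the dye gives less than double the signal. Above roughly 1.6 µM, the cells may also suffer. I had better calibrate a portion of each preparation on the confocal.

First, I will fix the staining conditions at 1.5 µM for 5 minutes, with cells chilled beforehand and kept on ice, and split the sample between instruments.

Next, I need brightness, B, which is count rate over particle number in solution fluorescence correlation spectroscopy. I will measure eGFP and dye at the imaging settings, having relieved the dye's quenching with 500-fold excess BCNK for 30 minutes.

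Then I will collect equatorial photon-counting images of 15-40 cells without saturating the detector. One membrane mask serves both colors, and each gives N = mean counts/(pixel dwell time × B). After dividing the eGFP number by 0.8 for nonfluorescent copies, I get efficiency from N(dye)/N(eGFP). Density comes from N(eGFP)/(πw₀z₀), with the lateral and axial focal radii.

Finally, I will divide the cytometer's dyes per cell by that efficiency.

For controls, I want negligible signal without BCNK and equal efficiency in dim and bright expressers. A saturating 1:1 fluorescent ligand should read full occupancy on the unmodified receptor once I allow for its unlabeled share. Any new site, dye or ligand state needs fresh calibration.

Experience elsewhere is inconsistent, so a fivefold correction stays a planning guess until I have tested it here.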